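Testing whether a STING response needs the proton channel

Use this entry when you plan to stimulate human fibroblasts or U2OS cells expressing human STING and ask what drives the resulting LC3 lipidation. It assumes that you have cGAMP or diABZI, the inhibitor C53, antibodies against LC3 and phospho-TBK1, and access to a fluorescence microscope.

Most people add agonist and C53 together, but this blocks STING's journey to the Golgi, even where phospho-TBK1 persists.

1. Image STING with GM130 at your dose, with and without C53, because laboratories report different outcomes.
2. Add C53 after Golgi arrival and before lipidation, because late addition cannot reverse it. For U2OS cells, wait 30 minutes after 1 µM cGAMP.
3. Confirm Golgi exit, since most LC3 puncta form afterward.
4. Blot at two hours. If lipidation is lost despite normal transport, favour blocked proton flow over the less likely alternatives, altered STING conformation or coupling to the lipidation machinery.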